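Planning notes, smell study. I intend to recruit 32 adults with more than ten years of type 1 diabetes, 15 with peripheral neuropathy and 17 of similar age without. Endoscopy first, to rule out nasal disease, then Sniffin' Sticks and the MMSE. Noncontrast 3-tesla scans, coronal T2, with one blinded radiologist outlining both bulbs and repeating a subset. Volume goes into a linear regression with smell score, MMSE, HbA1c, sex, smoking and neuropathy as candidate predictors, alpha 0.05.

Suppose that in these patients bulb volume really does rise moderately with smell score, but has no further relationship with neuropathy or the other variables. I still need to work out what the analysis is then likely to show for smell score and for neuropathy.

With 32 people, it is reasonable to ask whether non-normal residuals, unequal variance or curvature could produce falsely significant predictors. That would take something substantial, such as an extreme, influential patient or very different variances in badly unbalanced groups. Bulb volume is a continuous, usually fairly well-behaved measurement, and your groups of 15 and 17 are nearly balanced, so the neuropathy test should be robust. Look at the residual and influence plots, but I wouldn't expect this to change the result.

Precision matters more. If moderate means a correlation of 0.4 to 0.5, your power for smell score alone is roughly 60 to 85 percent, falling to about 40 percent at 0.3. Fitting all six predictors leaves 25 residual degrees of freedom and costs some further power, particularly if smell score overlaps with neuropathy or MMSE. That widens the interval without biasing the slope.

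Neuropathy could also look relevant indirectly. If those patients smell less well, their bulbs will be somewhat smaller on average, even with no independent relationship. That difference should disappear, apart from sampling noise, once smell score is in the model, so keep it in rather than leaving the choice to stepwise selection.

The likeliest outcome is therefore a positive slope for smell score and no significant independent association with neuropathy. Smell score is the predictor most likely to reach significance, with roughly even or somewhat better odds in the full model if the correlation is 0.4 to 0.5, so a miss would not refute the relationship. Neuropathy should have a wide interval that includes zero and be significant only about 5 percent of the time, although the chance of at least one of the five null predictors passing is roughly 20 to 25 percent. I'd prespecify smell score plus neuropathy as the main model and report both confidence intervals.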